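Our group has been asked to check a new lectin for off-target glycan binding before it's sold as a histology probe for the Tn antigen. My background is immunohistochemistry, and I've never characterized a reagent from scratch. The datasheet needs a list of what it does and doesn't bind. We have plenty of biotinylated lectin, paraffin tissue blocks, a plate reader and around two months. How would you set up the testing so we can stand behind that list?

I'd outsource a glycan array, confirm the important results on plates using two carriers, and then validate on tissue. Sections alone can't identify which glycan is bound. Your negatives need the most care, because spacer, density and carrier can make a real ligand look blank.

1. Book the array now, since turnaround may take a month. Choose one with Tn glycopeptides and request about 0.1, 1, 10 and 100 µg/ml, because weak cross-reactions emerge at higher concentrations.

2. Meanwhile, order each glycan on both biotin-free polyacrylamide and human serum albumin, recording structure, spacer and loading. Include Tn, sialyl-Tn, T antigen, blood groups A, B and H, Forssman, LacdiNAc, beta-GalNAc, LacNAc and each carrier alone. A and Forssman matter most because they share Tn's terminal alpha-GalNAc.

3. In weeks two to five, coat both forms at about 10 µg/ml, block with glycoprotein-free BSA, and titrate lectin from 0.01 to 30 µg/ml, detecting with streptavidin-HRP. Use Tris-buffered saline with 1 mM calcium, and avoid milk and serum. Test at your staining temperature and at 4°C, which can reveal weak binding. Run duplicates on three days, subtracting the matching carrier's signal and adding any array surprises.

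4. Verify coating with an appropriate antibody or lectin, though this doesn't prove that your lectin can reach the glycan. Run Vicia villosa lectin and an anti-Tn antibody for comparison, and check that 100 mM GalNAc blocks binding while glucose doesn't.

5. In weeks four to seven, stain Tn-positive carcinomas and normal tissues from group A, B and O donors, starting at 1 to 10 µg/ml. Red cell and endothelial staining confined to group A is your clearest warning, even if the A conjugates were blank. Include biotin blocking, no-lectin and GalNAc competition controls.

6. Embed Jurkat cells as a Tn-positive control. Better still, use a COSMC knockout line and its parent, which ties staining to Tn.

If the array is too slow or expensive, the plate panel supports a shorter, defensible list.

On the datasheet, classify each glycan as bound, weakly bound or not detected at the highest concentration tested, using cutoffs set beforehand. Specific binding on either carrier counts, and if they disagree, show both. Reserve "not detected" for glycans negative on both carriers at both temperatures. Mark negatives from only one format, or contradicted by tissue, as unresolved. State the lot, assay, carrier, temperature and recommended staining concentration, and test a second lot if available. Some group A reactivity needn't prevent sale, but users must be told.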